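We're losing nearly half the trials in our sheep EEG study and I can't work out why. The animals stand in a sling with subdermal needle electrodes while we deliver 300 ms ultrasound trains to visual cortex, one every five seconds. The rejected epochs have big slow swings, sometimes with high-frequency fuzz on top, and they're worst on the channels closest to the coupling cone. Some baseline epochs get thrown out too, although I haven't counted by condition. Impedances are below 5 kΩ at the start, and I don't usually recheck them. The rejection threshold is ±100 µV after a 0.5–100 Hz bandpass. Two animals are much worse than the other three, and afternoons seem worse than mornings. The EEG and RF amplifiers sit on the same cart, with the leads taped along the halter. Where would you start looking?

I'd start with chewing and head movement tugging the electrodes. Slow swings with fuzz on top look like motion plus jaw muscle activity, and rumination could explain both the bad afternoons and the differences between animals. Leads taped to the halter move with every chew.

Record ten minutes from a bad animal with video and the RF amplifier off, then nudge the cone and leads. Also plot your existing rejections by condition and time from sonication.

- If artefacts follow chewing, which is rhythmic at roughly 1 to 2 Hz, trigger trials during pauses and run sessions at a quieter time relative to feeding. Move the leads off the halter and secure them with slack loops.
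- If nudging reproduces them or they grow through the session, suspect loosened needles or spreading gel near the cone. Keep those sites dry and clear of its rim, and recheck impedances at the end. Unusually similar neighbouring channels suggest a gel bridge.
- If they lock to the trains, suspect RF pickup or startle. Pickup will persist in a saline phantom, and separating the amplifiers and cables should reduce it. It wouldn't readily explain bad baselines. Awake sheep may also shake their heads at intensities that are uneventful under anaesthesia, possibly from scalp sensation, and tolerance varies between animals. If video shows this, lower that animal's intensity until five test trains leave it undisturbed, then confirm you still get an evoked response.

For the existing data, try a 1 to 40 Hz bandpass and remove bad channels before rejecting epochs, checking that your evoked response isn't distorted.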